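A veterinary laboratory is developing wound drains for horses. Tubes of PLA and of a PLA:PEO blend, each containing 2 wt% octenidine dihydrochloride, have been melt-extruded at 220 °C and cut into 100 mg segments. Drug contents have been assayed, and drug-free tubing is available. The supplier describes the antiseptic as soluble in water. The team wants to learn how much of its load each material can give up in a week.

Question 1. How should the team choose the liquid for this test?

Answer. They should heat some drug as it was heated in the extruder, for example at 220 °C for five minutes, and measure that material's solubility at 37 °C. The medium to try first is 2 wt% Tween 20, made from 20 g Tween and 980 g water. Such heating can leave octenidine antimicrobial yet barely water-soluble, whatever the supplier says of the original salt. Tubing that yields almost nothing to water may yield most of its load to surfactant.

Question 2. How should release be measured and calculated?

Answer. Put each weighed segment in 20 mL, checking that volume ≥ 3 × drug load / heated-drug solubility. For a 2 mg load, this requires a solubility of at least 0.3 mg/mL, or else more liquid. Set up parallel vessels with water and simulated wound fluid. Shake at 100 rpm and 37 °C, exchanging 1 mL for warm medium at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours.

Read at 280 nm with standards in each medium and drug-free tubing blanks, since the media can absorb there. If using HPLC, confirm that heated and unheated drug give matching peaks. Calculate the released fraction as (CₙV + vΣCᵢ)/M, using the current concentration Cₙ, vessel volume V, sample volume v, earlier concentrations Cᵢ and assayed content M. Finally, extract the spent segments to complete the mass balance.

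Question 3. What could the results establish?

Answer. High release in Tween with little in water points to the medium as the limit. Little release in either, with drug recovered from the segment, points to retention by the polymer. Low release need not mean an inactive drain, and Tween probably exaggerates what a horse's wound would receive. The supporting evidence is thin, and Tween may also wet the polymer, so the team should compare the water solubility of heated and unheated powder directly.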